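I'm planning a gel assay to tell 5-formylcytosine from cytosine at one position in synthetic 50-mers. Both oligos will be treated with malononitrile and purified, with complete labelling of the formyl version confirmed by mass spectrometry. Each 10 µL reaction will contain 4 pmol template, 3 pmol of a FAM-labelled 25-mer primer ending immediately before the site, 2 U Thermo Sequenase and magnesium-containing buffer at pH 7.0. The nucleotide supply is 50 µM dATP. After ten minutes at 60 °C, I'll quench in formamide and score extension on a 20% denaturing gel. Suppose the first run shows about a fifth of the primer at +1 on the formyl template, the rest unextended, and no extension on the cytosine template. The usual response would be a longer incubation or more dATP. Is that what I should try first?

More time or dATP should increase incorporation opposite the adduct, which pairs with A, but pushed far enough either will also put A opposite ordinary cytosine. Discrimination falls once the formyl reaction nears completion while the control keeps climbing. With a fifth extended and a blank control, I appear to be well short of that point.

Could the fifth be a ceiling, though? Labelling is confirmed complete, and 4 pmol of template can accommodate all 3 pmol of primer. A typical 25-mer should stay largely annealed at 60 °C, and the enzyme is thermostable. The reaction contains 500 pmol of dATP and has used about 0.6 pmol, so depletion is out. That releases only about 60 nM pyrophosphate, making reversal implausible against 50 µM dATP. Thermo Sequenase also lacks proofreading, so it will not be repeatedly removing the added A. Stopping at +1 is expected with dATP alone unless the next template base is T.

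The pH is below this polymerase's optimum and probably costs some speed. Raising it could help catalysis, but it could also alter the adduct's ionization and pairing, and I already have useful discrimination. Slow insertion opposite a modified base is the simplest reading. More dATP will help only if nucleotide binding is unsaturated, whereas more time should help either way. Assuming first-order kinetics, 20% at ten minutes becomes about 49% at thirty and 74% at sixty.

So yes, I am fairly confident that a longer incubation is the right first move. I will run both templates for 10, 30, 60 and 120 minutes with everything else unchanged, and use the time that gives the most +1 product while the cytosine lane stays essentially blank.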